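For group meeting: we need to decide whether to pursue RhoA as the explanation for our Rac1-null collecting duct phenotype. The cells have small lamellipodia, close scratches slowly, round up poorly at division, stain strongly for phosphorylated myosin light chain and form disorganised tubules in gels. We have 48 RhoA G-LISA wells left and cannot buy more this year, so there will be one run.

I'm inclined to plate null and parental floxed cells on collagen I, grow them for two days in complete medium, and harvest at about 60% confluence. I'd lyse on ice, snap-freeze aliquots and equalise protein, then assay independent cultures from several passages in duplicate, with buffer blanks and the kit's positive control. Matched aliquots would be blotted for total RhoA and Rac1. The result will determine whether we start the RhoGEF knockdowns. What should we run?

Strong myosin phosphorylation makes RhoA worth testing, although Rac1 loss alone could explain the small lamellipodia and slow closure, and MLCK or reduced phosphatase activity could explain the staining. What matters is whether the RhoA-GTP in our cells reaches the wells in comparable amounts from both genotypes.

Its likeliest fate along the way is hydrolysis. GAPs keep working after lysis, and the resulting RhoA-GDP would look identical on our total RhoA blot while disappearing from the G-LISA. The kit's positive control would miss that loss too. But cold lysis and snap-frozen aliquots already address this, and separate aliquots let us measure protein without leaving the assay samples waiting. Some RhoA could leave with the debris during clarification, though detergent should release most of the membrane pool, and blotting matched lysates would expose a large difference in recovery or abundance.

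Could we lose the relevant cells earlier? We could, simply by diluting them. Poor rounding is a defect of cells entering division, so what fraction of our dish is at that stage? If 15% of cells were approaching mitosis and only they had doubled RhoA activity, the lysate would read just 1.15-fold higher, which we could easily miss. We don't know that any excess is confined to one phase, but RhoA helps control rounding, and our only run should cover that possibility.

Rounding begins at mitotic entry, so G2 is a sensible stage to enrich, while the cells are still attached. Let's compare both genotypes growing asynchronously, held at G1/S with thymidine, and held in G2 with RO-3306. Three passages in duplicate take 36 wells, leaving ample room for blanks and the kit control. We should confirm comparable enrichment by DNA content beforehand, and lyse without release, since the lines may enter mitosis at different speeds. A consistent increase in the nulls, even in one phase alone, starts the RhoGEF knockdowns.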